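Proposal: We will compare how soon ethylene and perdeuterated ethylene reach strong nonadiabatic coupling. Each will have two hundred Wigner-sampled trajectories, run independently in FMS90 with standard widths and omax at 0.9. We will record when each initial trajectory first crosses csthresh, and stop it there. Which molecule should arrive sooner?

Review: Sampling noise is the usual objection, but two hundred trajectories apiece should reveal a substantial isotope effect.

The input does push to an extreme a number that governs two opposed tests, which can exclude good candidates either way. Children must overlap their parents by more than omax, yet overlap existing functions by less after back-propagation. At 0.9, as at 0.1, lost spawns can delay decay, so population studies should use 0.4–0.6.

For that to bias a measurement, however, a child must be accepted or refused before the measurement is made. These clocks stop just as spawning mode begins, and until then each trajectory moves classically on its starting surface. No omax can change the times. Expect ordinary ethylene, with its lighter atoms, to arrive sooner on average, and proceed as proposed.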